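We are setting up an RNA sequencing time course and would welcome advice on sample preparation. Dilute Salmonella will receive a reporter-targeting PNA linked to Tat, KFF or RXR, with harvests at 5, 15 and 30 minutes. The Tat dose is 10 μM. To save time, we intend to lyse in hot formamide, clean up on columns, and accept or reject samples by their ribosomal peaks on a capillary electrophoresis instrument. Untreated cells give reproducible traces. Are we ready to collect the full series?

First test the extraction on cells treated with each complete conjugate. After Tat-PNA exposure, hot formamide can markedly change the apparent sizes of 23S and 16S rRNA, and columns do not correct this. Your instrument also identifies RNA by migration, so you risk rejecting the Tat samples or reporting damage that arose during preparation. Untreated cells, free Tat and the other carriers cannot rule this out.

1. For each carrier, prepare targeting, scrambled, free peptide and untreated cultures at your intended doses and times. Allow about five million cells per extraction.

2. Divide each harvest between your formamide method and the lysozyme method below, keeping the columns identical. This comparison matters most.

3. Add RNAprotect Bacteria to the lysozyme half. After 10 minutes, centrifuge for 20 minutes at 4°C and about 21,000 × g.

4. Resuspend in TE (pH 8.0) with 0.5 mg/mL lysozyme. Leave it for five minutes at room temperature, briefly vortexing three times.

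5. Mix in 3.5 volumes of RLT, followed by absolute ethanol at 1.5 times the combined volume. Purify on miRNeasy columns. The resulting 60% ethanol helps retain small RNAs.

6. Overlay treated and untreated traces, and inspect the peak positions yourself.

7. Confirm with equal loads of 60–100 ng on a 6% polyacrylamide, 7 M urea gel stained with SYBR Gold. Conjugates may leave an unidentified smear below 100 nucleotides, which does not establish degradation.

A displacement that is shared by scrambled conjugate and disappears with lysozyme points to extraction. The effect is known only under limited conditions, so let this pilot show how it looks on your instrument. Once the lysozyme samples align, use that preparation for every carrier and time point.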